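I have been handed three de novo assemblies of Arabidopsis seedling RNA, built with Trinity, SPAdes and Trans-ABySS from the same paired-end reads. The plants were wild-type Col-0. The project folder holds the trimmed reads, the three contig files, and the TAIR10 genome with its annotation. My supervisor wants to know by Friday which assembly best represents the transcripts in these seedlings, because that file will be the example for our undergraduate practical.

My instinct is to align the contigs to the genome and count what came out right. Is there any reason to do more?

There would be if I had only reads to judge by. RSEM-EVAL tends to reward completeness, letting heavy duplication and misassembly through despite its size penalty. TransRate prefers lean, correct contigs even when genes are in pieces. Their rankings can be nearly opposite, so by picking one score I would largely be picking the winner. Labs report mixed results and the two sometimes agree, so anyone in that position should check by running both, then settle differences with separate measures of full-length recovery and redundancy.

But these plants are Col-0, the accession that TAIR10 represents. I can measure recovery and errors directly, and neither score's preferences will enter my decision.

So I will go ahead. I will apply a 200-base minimum to all three files, run rnaQUAST with the genome and annotation, and compare nearly complete genes, misassemblies and duplication ratio. My supervisor will get that table with my recommendation.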